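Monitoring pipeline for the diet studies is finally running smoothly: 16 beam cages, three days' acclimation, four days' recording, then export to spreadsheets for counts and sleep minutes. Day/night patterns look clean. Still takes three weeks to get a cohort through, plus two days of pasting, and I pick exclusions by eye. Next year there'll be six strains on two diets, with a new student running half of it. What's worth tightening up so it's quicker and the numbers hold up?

Fix the sleep measure first. Beam scoring can miss obese mice's extra sleep despite clean rhythms, even with cutoffs from 20 to 50 seconds, and diet may change sleep without changing activity. Report counts as locomotor activity and use EEG/EMG for sleep. This applies to C57BL/6J males and is uncertain in other mice, so keep sleep minutes only after validating against simultaneous EEG for each strain, diet and light phase.

Then replace the pasting and by-eye exclusions. Have one script read the raw exports and an animal list, apply fixed rules for data gaps, blocked beams and weight loss, and plot each mouse. Test it on old cohorts, and review flags blind to group.

Keep the seven-day schedule, and save time by running batches back to back with spare cages ready. Spread all twelve strain and diet combinations across runs, cage positions and both operators, staggering diet starts so exposure matches. Include run in the analysis.

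Have the student do one run alongside you from a written checklist.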